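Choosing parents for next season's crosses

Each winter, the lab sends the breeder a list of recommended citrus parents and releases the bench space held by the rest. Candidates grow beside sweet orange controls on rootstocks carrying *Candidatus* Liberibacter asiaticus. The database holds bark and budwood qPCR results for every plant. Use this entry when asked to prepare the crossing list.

These readings come from wood joined to infected roots, which probably send up bacteria that qPCR detects whether alive or dead. A useful parent can thus have positive tips, even at control strength, without leaf infection or transmission. Never drop one on stem Ct alone.

1. Confirm rootstock infection and include controls throughout, because unchallenged plants also look resistant.
2. Retest midribs and flush, ideally over two years, because leaves reflect susceptibility better than stems do.
3. Check infectivity early, before rootstocks decline. Graft two 3–5 cm apical pieces onto healthy sweet orange, tip-prune at three months, and test leaves at 12 and 24 months. Failed grafts tell you nothing.
4. Cut back last, to 5 cm above the union, and test new leaves after 30 days, because resprouting draws bacteria up.
5. Exclude candidates with reproducible leaf infection or control-like transmission. Recommend those negative in steps 2–4 when controls are positive, and hold unresolved ones.
6. Flag and monitor stem-positive parents, because low-level infection remains possible and field performance is untested.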